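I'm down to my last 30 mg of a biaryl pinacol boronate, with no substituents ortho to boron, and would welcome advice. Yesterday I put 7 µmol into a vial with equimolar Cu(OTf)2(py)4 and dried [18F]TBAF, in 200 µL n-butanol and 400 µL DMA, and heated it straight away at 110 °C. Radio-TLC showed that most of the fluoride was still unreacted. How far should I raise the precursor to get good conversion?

Stay at 7 µmol for now and change the sequence. Dissolve your dried fluoride in the butanol, add the copper in 100 µL DMA, and stir at room temperature for 5 minutes. Add the boronate last, in the remaining 300 µL, and heat for 10–15 minutes. Giving copper this head start with fluoride can about double conversion with so little precursor, so raising the loading first may waste your stock. It has not been widely tested, so compare a few runs each way, and keep the pre-stir when tuning the amount.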